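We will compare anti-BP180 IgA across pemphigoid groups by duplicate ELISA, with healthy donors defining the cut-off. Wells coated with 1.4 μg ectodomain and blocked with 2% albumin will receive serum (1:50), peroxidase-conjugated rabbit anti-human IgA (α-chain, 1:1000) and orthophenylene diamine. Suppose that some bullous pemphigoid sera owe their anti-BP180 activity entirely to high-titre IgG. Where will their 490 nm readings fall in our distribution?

I start with what ends up in the well. Assuming 100 μl at 1:50, I add 2 μl of serum, containing roughly 20 μg IgG and 4 μg IgA. A high-titre serum might supply 20–200 ng of specific IgG, or about 0.1–1 pmol. The plastic probably retains a few hundred nanograms of the ectodomain, a few picomoles, so substantial IgG will remain after washing. It could compete with specific IgA, but these sera have none to displace.

Could my conjugate see that IgG? The two classes share light chains, so an antibody against whole IgA would be a problem. An α-chain-specific reagent, however, is directed at the distinct heavy chain and is normally absorbed to remove shared reactivity. If a clear positive needs roughly a nanogram of bound IgA, 100 ng of IgG would need about 1% cross-reactivity to mimic it. For a properly absorbed reagent I would expect roughly 0.1% or less, equivalent to at most 0.1 ng of IgA and probably lost within donor background. That background comes largely from nonspecific sticking of the micrograms of ordinary IgA, which patients and donors both supply. An IgG-coated well would confirm the lot's specificity, but nothing here suggests it will fail.

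I therefore expect these sera to read at the low end, among the healthy donors and below the cut-off, however high their IgG titre. A bullous pemphigoid serum reading clearly above it most likely contains anti-BP180 IgA as well.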